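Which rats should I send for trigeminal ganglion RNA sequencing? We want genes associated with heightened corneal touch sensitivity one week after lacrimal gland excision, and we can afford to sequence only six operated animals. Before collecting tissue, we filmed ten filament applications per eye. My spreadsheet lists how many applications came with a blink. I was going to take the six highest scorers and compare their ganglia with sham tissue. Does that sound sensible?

Rescore before choosing. At one week, operated eyes can blink little under pressure but often on release, so your top scorers could include your least responsive rats. Mark contact and lift-off in each video. Rank animals by 100 × applications with a blink beginning during contact / valid applications. Separately report the percentage with a blink only just after lift-off, and the total. An eye with one pressure response and seven release-only responses in ten ranks at 10%, although your spreadsheet says 80%. If none exceeds sham during pressure, these data give you no hypersensitive group to sequence.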